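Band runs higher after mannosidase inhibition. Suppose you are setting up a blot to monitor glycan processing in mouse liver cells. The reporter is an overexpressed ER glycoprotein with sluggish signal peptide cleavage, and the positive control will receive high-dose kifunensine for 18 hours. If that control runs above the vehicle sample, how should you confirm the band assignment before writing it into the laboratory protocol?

Test whether the difference disappears when the N-glycans do. Repeating the same blot only confirms the shift, and detecting more Man9 only confirms that mannose was retained.

1. Take two aliquots each of denatured vehicle and treated lysate.
2. Add PNGase F to one of each, and incubate all four as the supplier recommends.
3. Run them together, with the digests side by side at similar reporter loading.
4. Increase the enzyme or incubation time if the digested bands fail to align.

Expect mannose first. However, prolonged, high-dose kifunensine leaves tagged EDEM1 overexpressed in human cells with a shift that survives N-glycan removal. Treat that as a risk for a mouse cell reporter, since your positive control could then be displaying two changes at once. The extra change is unexplained, and might be a retained signal peptide or some other modification.

If digestion closes the gap, record the shift as due to N-glycans and adopt the control. If complete digestion leaves it open, record an additional contributor and do not use band height as a pure measure of trimming.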